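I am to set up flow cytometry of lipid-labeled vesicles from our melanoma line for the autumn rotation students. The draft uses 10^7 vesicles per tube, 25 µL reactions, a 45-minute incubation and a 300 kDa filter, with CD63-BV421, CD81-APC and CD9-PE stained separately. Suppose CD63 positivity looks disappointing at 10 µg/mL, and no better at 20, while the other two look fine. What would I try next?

My instinct would be to call the antibody saturating and accept the number. Yet I would have turned only one dial. When a binding assay stops responding to one variable, I learn that this variable is no use under those conditions. Something that I held constant could still be limiting it.

Here I would have held volume and vesicle number constant, and CD63 on these vesicles is sensitive to both. At this input, a 25 µL stain reports roughly a quarter of the percentage that 100 µL does, and doubling the concentration barely helps. CD81 and CD9 don't respond to volume, so their good behavior would be false comfort. I'd be teaching the students that CD63 is scarcer than it is. The explanation is unsettled, since a bigger reaction both dilutes the vesicles and gives each more antibody.

So before ordering another clone, I'll stain 10^7 vesicles at 10 µg/mL in 100 µL beside the original tube. Then I'll cross inputs from 2.5 × 10^6 to 10^7 with 2.5–20 µg/mL antibody in both volumes, for each marker, using an isotype at every dose. I'll judge by percentage positive, because intensity can stay flat while it changes. The handout gets the cheapest condition that extra antibody, extra volume and fewer vesicles cannot improve.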